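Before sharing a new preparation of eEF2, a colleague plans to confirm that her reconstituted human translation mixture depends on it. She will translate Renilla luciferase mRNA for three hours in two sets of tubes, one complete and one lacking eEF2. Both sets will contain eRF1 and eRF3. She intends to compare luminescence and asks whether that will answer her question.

Most people would simply compare light output, and here that is right. Luminescence can mislead when eRF1 and eRF3 are omitted from long reactions, because activity falls only slightly while some product shifts into slower bands. Labs differ on that result, so anyone testing release factors should check their own mixture by blot as well as activity. Her tubes all contain both release factors, however. She is withholding eEF2, whose absence essentially abolishes translation, and luminescence reports that loss well. She should run the comparison as planned.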